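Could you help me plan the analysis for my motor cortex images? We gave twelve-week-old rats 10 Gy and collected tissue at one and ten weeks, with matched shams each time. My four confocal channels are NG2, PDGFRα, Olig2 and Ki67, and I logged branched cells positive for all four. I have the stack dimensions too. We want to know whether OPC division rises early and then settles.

Every cell you logged has both PDGFRα and Olig2, which answers the question I would otherwise raise about NG2. A week after this exposure, young adult rats have something like eight times the usual number of dividing microglia, and these can be ramified and NG2+ in undamaged-looking brain. Had you relied on NG2 and shape, I would ask you to rule out Iba1+ cells first. Your criteria already keep them out, so proceed with the counts you have.

1. Sum the cells and the sampled volume across stacks for each rat, then calculate dividing OPCs per cubic millimeter.
2. Plot one point per animal, showing each irradiated group beside its own shams.
3. Fit a model with treatment, time and their interaction. The interaction tests whether the radiation effect changes between weeks one and ten.
4. Give the effect and confidence interval at both times, since a nonsignificant late difference alone does not establish recovery.

Describe the outcome as a change in OPC division. Whether the daughter cells survive or mature is a separate question.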